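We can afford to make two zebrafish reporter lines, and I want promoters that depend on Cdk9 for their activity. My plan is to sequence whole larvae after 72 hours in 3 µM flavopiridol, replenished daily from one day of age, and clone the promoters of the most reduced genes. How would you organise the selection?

Sequence an additional sample taken within hours of dosing, and blot for polymerase II phospho-Ser2 then and at 72 hours, always alongside same-stage vehicle controls. By your planned harvest, phosphorylation has returned to normal despite replenishment, and gata4, which initially falls, is elevated. Your ranking could therefore discard just the genes you want. The earliest sample with a confirmed drop in phospho-Ser2 is the likeliest guide, though unproven for choosing reporters. Shortlist from it, and clone two promoters whose genes also fall after a substantial, measured Cdk9 knockdown.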